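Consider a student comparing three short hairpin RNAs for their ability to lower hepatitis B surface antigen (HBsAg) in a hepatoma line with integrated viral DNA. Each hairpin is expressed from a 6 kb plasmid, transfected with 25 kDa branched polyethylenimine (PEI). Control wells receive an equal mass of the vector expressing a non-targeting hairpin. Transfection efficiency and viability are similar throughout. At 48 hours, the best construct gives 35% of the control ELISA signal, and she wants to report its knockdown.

The usual calculation expresses treated signal as a fraction of a routine transfection control, and it misleads when the treatment has an activity that this control lacks. With HBsAg, that can happen when branched PEI carries short unmodified DNA, particularly of 30 to 40 nucleotides. Such complexes can roughly halve secretion regardless of sequence, while the cells remain healthy. Neither PEI alone nor PEI with plasmid reveals the loss, so those experiments need a non-targeting oligonucleotide complex of matching length.

Here, however, the PEI carries a plasmid thousands of base pairs long. The short hairpins are transcribed inside the cells and are never part of the transfection mixture. No complex of PEI with short DNA is formed, and the existing vector control already matches the material delivered.

The student should therefore proceed normally. She subtracts the assay blank, confirms that the readings lie within the linear range, and calculates 1 − treated/control. Her best construct gives 1 − 0.35, or 65% knockdown, which she reports with its variation across independent transfections. She needs no additional oligonucleotide control or correction.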